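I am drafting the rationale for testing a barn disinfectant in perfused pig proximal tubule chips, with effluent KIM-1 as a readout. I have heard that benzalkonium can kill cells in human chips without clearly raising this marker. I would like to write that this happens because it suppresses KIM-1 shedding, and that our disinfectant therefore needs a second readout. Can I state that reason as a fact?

I cannot, because suppressed shedding is only one possibility. Early cell loss could leave too few cells to release KIM-1, the assay could suffer interference, or noise could hide a modest rise. The benzalkonium death and marker findings also involve different doses, chips and timing. I will write that the mismatch occurs in human chips, that its cause is unsettled, and that it warrants checking in pig cells. Whatever polymyxin B does, I will count dead cells and total nuclei in the same chips at every dose, and confirm exposure before reporting no detectable injury.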